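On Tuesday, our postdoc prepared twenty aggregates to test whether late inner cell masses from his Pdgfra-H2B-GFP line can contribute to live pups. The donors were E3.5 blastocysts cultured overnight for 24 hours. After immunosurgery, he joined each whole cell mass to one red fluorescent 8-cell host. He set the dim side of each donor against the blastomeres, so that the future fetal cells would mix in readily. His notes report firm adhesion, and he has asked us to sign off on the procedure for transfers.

We should not sign off, because these pairs are assembled backwards. The dim side is epiblast, and presenting it to the host leaves the green primitive endoderm exposed. That layer will stay outside, occupying surface that host trophectoderm needs to cover. He can expect cavities and implantation sites, but he should not expect pups.

The green side has to touch the blastomeres. Although it looks like a barrier to mixing, early blastomeres in direct contact can surround it. The likely reason that the reverse fails, still unproven, is that polarised trophectoderm cannot spread across another polarised epithelium.

For the repeat, he should keep donor and host separate in M2 with phytohaemagglutinin at 300 µg/ml, rotate the donor under fluorescence until green faces red, and only then make contact. He should rinse in M2, move pairs to KSOM under oil and inspect their orientation again. After about 24 hours they can go into the oviducts of day-one pseudopregnant females. Tuesday's batch is better used for CDX2 staining, to look for gaps in the trophectoderm.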